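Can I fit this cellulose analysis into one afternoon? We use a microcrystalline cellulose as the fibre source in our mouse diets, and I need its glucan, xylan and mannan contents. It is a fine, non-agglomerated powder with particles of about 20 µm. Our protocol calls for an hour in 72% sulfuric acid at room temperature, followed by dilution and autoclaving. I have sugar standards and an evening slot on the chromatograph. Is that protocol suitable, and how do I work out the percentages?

Yes, use it as written. The one-hour swell can fall short with coarse, agglomerated microcrystalline grades, probably because the acid is slow to reach their tightly packed interiors. Those may need ball-milling and about four hours of swelling to avoid a low glucan result. Your powder is fine and has no agglomerates, so there is no reason to add either step.

Start by drying the powder, ideally the day before. Weigh three portions of about 5 mg into tubes that tolerate acid and autoclaving, and write down each exact mass. Add 50 µL of 72% (w/w) sulfuric acid and mix until no dry specks remain. Leave the tubes on the bench for an hour, mixing now and then.

Next, carefully add 1.45 mL of water to each. Autoclave at 121 °C for an hour, together with known amounts of glucose, xylose and mannose in acid of the same final strength. These standards tell you what fraction of each sugar survives heating. Let everything cool, spin the tubes, look for a pellet, and run the supernatants at a dilution within your calibration range.

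For each sugar, multiply the concentration in mg/mL by the hydrolysate volume, about 1.50 mL, and by any further dilution factor. Multiply by 0.90 for glucose or mannose, or 0.88 for xylose, to remove the water gained during hydrolysis. Divide by the dry sample mass in mg and by the fractional recovery of the matching standard. Multiplying by 100 then gives the percentage of that polymer in your powder.

Add up the three percentages without rescaling them. With a purified powder like yours, you should expect a sum close to 100 and essentially nothing at the bottom of the tubes. Report the mean and spread for each polymer, along with that sum, and use those figures for your diets.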